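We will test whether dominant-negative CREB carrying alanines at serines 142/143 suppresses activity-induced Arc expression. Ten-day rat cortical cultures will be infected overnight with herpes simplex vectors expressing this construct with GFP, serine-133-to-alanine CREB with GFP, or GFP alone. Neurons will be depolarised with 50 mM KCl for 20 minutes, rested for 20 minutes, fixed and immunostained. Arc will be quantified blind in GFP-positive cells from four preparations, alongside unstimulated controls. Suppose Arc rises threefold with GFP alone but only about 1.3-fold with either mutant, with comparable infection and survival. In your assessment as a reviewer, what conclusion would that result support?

The readout is Arc antibody fluorescence in infected cells. Viral effects and GFP bleed-through are largely shared with the GFP-only group, whose threefold rise shows that induction is detectable at 40 minutes. A raised baseline could compress the fold change, but it would need to more than double, which the unstimulated controls would reveal.

The 142/143 substitutions might impair serine 133 phosphorylation. This would change how the construct acts, without changing whether it suppresses Arc. Nor does proximity alone make it likely, since the basic motif recognised by serine 133 kinases remains intact.

If the substitutions did nothing, the construct should behave like extra wild-type CREB, which would ordinarily support induction. Overexpression could sequester cofactors, but that is a less likely cause of losing about 85% of the induced increment.

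The result would support the conclusion that the 142/143 mutant strongly suppresses depolarisation-induced Arc protein expression, to a similar extent as the serine 133 mutant under these conditions. It is consistent with a role for these residues in CREB-dependent induction. A further claim that their phosphorylation is required independently of serine 133 would need expression-matched wild-type CREB and a phospho-serine-133 measurement on the mutant.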